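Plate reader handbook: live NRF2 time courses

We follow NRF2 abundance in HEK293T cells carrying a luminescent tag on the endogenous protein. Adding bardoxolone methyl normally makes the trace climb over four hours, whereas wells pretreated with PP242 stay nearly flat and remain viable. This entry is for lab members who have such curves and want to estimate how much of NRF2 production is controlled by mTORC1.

1. Postpone curve fitting. NRF2 is replaced rapidly, but its induction in HEK293T cells can withstand Torin1, rapamycin and starvation while failing under PP242. A fitted rate could thus describe an unrelated drug action.

2. Record all four treatments beside vehicle, with and without activator, under one oxygen setting. You need your own comparison because the supporting blots are few and other groups report mixed outcomes.

3. Give Torin1 priority, starting at 250 nM, since it blocks mTOR's active site with a different scaffold. Use sister wells to match its phospho-S6K and phospho-4E-BP1 suppression to PP242's, or unequal dosing could explain any disagreement.

4. Take the four-hour signal per cell, subtract the corresponding activator-free value, and test each result against vehicle. Verify by NRF2 blot, as compounds can alter light output.

5. Assign the effect before modeling it. Flattening by PP242 alone points to a probable off-target action. Flattening by both active-site inhibitors makes mTOR a credible candidate for genetic testing.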